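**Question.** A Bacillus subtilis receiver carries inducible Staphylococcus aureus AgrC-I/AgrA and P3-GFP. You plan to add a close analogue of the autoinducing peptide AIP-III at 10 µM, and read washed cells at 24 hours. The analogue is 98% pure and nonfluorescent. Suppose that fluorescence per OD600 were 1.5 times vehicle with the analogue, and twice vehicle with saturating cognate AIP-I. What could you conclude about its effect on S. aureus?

**Model answer.** Light from the compound itself is the customary objection, but this one doesn't fluoresce. The real difficulty is that the observation and the conclusion concern different organisms. Sharing a receptor doesn't guarantee that two cells share a response, because the rest of the cell can influence the outcome.

Here the analogue would score (1.5 − 1)/(2 − 1), or 0.5, in Bacillus. It is tempting to call it a half-strength activator of S. aureus. However, peptides that inhibit natively can score that high in this receiver, and AIP-III itself reaches about 0.7. The cause is unknown. The tempting conclusion could thus be exactly backwards. Nor would the modest twofold window imply weak native signalling, since basal AgrA activity raises the receiver's background.

One could conclude only that the analogue activates this receiver, as neither direction nor magnitude can be presumed to hold across hosts. To go further, run AIP-II and AIP-III alone as reference inhibitors, and titrate the analogue both alone and against AIP-I. If it lowers the signal in competition, it is a partial agonist here and possibly a native inhibitor. Whatever that shows, determine its direction in an S. aureus reporter. Bacillus carrying the whole agr operon won't serve, because AIP-III fails to inhibit that strain too.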